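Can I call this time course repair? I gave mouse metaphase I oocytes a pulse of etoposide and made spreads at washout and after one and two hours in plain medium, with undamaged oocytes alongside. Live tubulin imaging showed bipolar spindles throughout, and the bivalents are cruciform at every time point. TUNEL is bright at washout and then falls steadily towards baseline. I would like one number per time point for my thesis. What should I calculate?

Yes, you can read that decline as repair. TUNEL becomes misleading when damaged oocytes recover without microtubules, because their bivalents lose their organisation and remaining breaks probably escape labelling. Your oocytes kept both their spindles and their cruciform bivalents, so that concern does not apply.

At each time point, calculate (recovered − undamaged)/(freshly damaged − undamaged), using the washout sample as the freshly damaged value. Do this within each replicate and plot the mean with its variation. One means that all the induced signal remains, and zero means a return to baseline.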